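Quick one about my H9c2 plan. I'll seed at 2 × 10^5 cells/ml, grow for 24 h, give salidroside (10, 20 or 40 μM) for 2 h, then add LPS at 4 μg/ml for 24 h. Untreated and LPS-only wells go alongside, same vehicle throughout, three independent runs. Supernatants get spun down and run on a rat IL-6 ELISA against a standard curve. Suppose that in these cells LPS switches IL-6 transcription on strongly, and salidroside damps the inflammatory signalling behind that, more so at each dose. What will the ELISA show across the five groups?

I picture myself as an H9c2 cell, attached and spreading after a day in the well. Salidroside arrives, and I have two hours to respond before LPS follows. Could it be poisoning me, so that I release less IL-6 simply because I am dying? To mimic a substantial suppression, it would have to disable a comparable share of my neighbours within 26 hours. It is a mild, water-soluble glycoside, and 10–40 μM is ordinarily well tolerated, so I find that unlikely. A parallel viability reading would confirm it.

Once LPS arrives, I transcribe IL-6 and begin secreting it within hours. Might my response have faded by harvest? My mRNA may have peaked, but the protein I exported accumulates in the medium and is reasonably stable there. I would have to clear most of it to erase the differences, which is improbable. The spin removes debris and leaves that soluble record intact.

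I therefore expect the lowest IL-6 in untreated wells, perhaps near the detection limit, and the highest with LPS alone. The salidroside groups should step down from that peak through 10, 20 and 40 μM, with the top dose probably still above the untreated baseline.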